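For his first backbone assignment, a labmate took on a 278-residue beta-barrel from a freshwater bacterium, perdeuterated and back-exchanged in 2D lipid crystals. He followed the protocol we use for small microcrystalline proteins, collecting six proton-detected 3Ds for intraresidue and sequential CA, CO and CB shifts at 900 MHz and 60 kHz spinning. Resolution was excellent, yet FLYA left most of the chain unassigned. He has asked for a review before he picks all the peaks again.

His peak picking may be perfectly sound. Six spectra can suffice for a small protein, but near 30 kDa they may deliver only about a quarter of the residues. The likely weakness is that nothing except a common amide peak holds each set of carbon shifts together. Coincident amides mix up those sets, and near-identical carbon shifts then permit several sequential paths.

The main correction is to keep the six and add one full pair, which should be budgeted at the outset next time. He can hope for roughly twice the coverage, with little further benefit from a larger collection.

Since the usual starting spectrum, (H)CANH, is already in hand, he can go straight to short trial acquisitions to gauge signal and measurement time. With sufficient sensitivity, he should record 4D (H)COCANH and (H)(CO)CACONH, sampling nonuniformly if useful. They attach a joint CA/CO coordinate to its own amide and to the following amide, respectively, removing the guess about which carbons belong together. The other choice is 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which sidestep carbons by identifying the nitrogens before and after each amide.

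He should describe the new experiments in FLYA's library and launch ten runs, each with a population of 50 and 15,000 iterations. Suitable tolerances are 0.07 ppm in proton dimensions and 0.4 ppm in the others. A shift passes when eight or more runs concur. Coverage should include only residues with at least two assigned backbone atoms that adjoin another such residue.

Reruns on partial sets of peak lists will show when improvement is fading and manual extension should take over. They also test the expected gain, which rests on sparse evidence and does not rank the pairs for efficiency. Because consensus is no guarantee of accuracy, he must confirm each automated stretch, preferably in the 4Ds. Gaps caused by motion or incomplete back-exchange will remain.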